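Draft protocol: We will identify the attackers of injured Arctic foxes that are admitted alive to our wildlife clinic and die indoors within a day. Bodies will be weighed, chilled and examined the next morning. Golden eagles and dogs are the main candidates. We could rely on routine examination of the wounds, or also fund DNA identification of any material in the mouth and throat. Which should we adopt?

Comments: This diagnosis depends on injuries lasting until they are inspected, and such methods miss cases when something destroys the evidence in between. On the tundra, birds eat a fox's wounds, so feathers in its mouth, presumably from biting the eagle, may be all that identifies the attacker.

That loss requires a meal from the carcass. Your foxes arrive alive and die indoors, so their wounds will be there to read. Adopt the routine examination.

1. Photograph the injuries, then skin the head, neck and forequarters.
2. Look for punctures with surrounding hemorrhage, particularly on the upper neck and shoulders.
3. Distinguish talon wounds from paired canine marks with crushing.
4. Assign talon wounds that bled to an eagle, even if the skull is intact.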